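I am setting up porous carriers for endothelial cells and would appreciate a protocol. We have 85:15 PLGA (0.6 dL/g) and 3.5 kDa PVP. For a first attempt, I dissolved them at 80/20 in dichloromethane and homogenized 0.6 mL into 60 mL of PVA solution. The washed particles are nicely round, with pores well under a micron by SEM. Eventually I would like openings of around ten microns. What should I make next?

First, double the oil to 1.2 mL in the same bath. Your present oil-to-water ratio is 1% v/v. That keeps dichloromethane at or below its estimated saturation of 1–1.5%, which sounds helpful for retaining PVP, but the largest pores form somewhat above saturation. At 80/20, aim for 2–2.5%. Do not go much further, since pores become small or disappear from 3%, which is only 1.8 mL for you.

1. Make the 80/20 solution at 200 g/L total, using 160 mg PLGA and 40 mg PVP per milliliter.
2. Inject 1.2 mL into 60 mL of 0.5% w/v PVA. Homogenize for one minute at 10,000–13,000 rpm.
3. Let the solvent evaporate overnight at room temperature. Freeze-dry, wash out the PVP, and collect the fraction between 40 and 100 µm sieves.
4. Verify PVP removal by FTIR and measure pores on several particles by SEM.
5. Repeat with 0.9, 1.5 and 1.8 mL of oil before altering anything else. Too much and too little oil both give fine pores, and the window rests on limited evidence, so locate it in your own setup.
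6. Once you have micron-scale pores, hold the ratio at 2% and enrich the blend in PVP. Expect several microns at 70/30 PLGA/PVP and roughly ten or more at 40/60.
7. If the openings need widening, etch for 0.5–3 minutes in a 30/70 v/v mixture of 0.25 M sodium hydroxide and ethanol, then dilute fiftyfold with water. Five minutes can destroy the cores. Etching your existing batch would probably leave its pores mostly submicron.
8. Seed the carriers and count cells per particle to see whether the larger pores improve loading.

Recheck the oil volumes whenever you change polymer grade, concentration, mixing or evaporation. These ratios may not hold for another solvent, another porogen or a double emulsion.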